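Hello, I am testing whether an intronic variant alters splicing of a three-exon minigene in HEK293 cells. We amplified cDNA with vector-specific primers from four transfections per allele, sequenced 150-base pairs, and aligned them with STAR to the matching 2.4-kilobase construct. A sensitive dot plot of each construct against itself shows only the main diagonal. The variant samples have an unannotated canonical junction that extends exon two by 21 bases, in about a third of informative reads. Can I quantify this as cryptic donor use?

Yes, you can. Unannotated STAR junctions deserve suspicion when their two ends lie in similar repeat copies, because the aligner can split an unspliced read between them. That is common enough in intron-rich, genome-wide data to warrant screening by flanking similarity and copy number. Your dot plot shows that the construct has no second copy for a read to jump to, so the ordinary analysis applies.

1. Keep uniquely aligned fragments with at least ten bases on each side of the junction, counting each pair once.
2. For each transfection, divide cryptic donor counts by the sum of cryptic and normal donor counts joined to the same acceptor. Tally exon skipping separately.
3. Compare alleles using transfections as replicates, with a beta-binomial model, and report the difference with its confidence interval.
4. Check for the longer product by capillary electrophoresis, bearing in mind that PCR can favor shorter products.

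Report the result as cryptic donor use in the minigene. It adds seven codons' worth of sequence, so check whether that includes a stop.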